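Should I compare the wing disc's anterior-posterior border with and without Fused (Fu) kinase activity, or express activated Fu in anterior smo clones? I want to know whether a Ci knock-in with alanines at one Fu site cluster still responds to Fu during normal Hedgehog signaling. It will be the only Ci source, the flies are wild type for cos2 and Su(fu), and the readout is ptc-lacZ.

Best answer: With a partly disabled target, ask first whether the assay also removes one of its regulators, since two changes together can give a response that neither predicts. When Cos2 is absent, Fu still stimulates intact Ci, but often lowers the activity of variants like yours. Nobody knows why, and it can make a responsive variant look unresponsive.

Your discs keep Cos2, and that reversal is no guide to normal border signaling. So use the border, which asks your question directly and can reveal responses that anterior clones barely show. Stain both genotypes together with the usual dose-matched wild-type controls, and express intensities relative to the wild-type border. If the signal is higher with Fu kinase activity, your variant responds.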